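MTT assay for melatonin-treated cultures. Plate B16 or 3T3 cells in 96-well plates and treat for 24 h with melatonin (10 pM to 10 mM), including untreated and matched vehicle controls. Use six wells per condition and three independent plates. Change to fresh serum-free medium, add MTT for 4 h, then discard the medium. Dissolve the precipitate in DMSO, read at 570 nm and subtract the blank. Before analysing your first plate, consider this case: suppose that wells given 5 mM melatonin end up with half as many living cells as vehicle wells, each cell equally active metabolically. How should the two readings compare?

Living cells reduce yellow MTT to insoluble purple formazan. Within the linear range of the assay, the amount formed in 4 h is proportional to the number of living cells multiplied by the reducing activity of each. Here the activity per cell is the same in both groups, so half as many cells will make half as much formazan.

At a concentration as high as 5 mM, it is reasonable to ask whether the drug could contribute its own absorbance and make the treated wells look more viable than they are. For that to happen, melatonin would have to absorb at 570 nm and still be in the well at the time of reading. Neither condition is met. Its indole ring absorbs in the ultraviolet, with a peak near 280 nm, and has essentially no absorbance at 570 nm. The treatment medium is also replaced before MTT is added, and that second medium is discarded before the DMSO goes in, so only traces of the drug reach the plate reader. The colour being measured comes from formazan.

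To make the comparison, subtract the blank from each well, average the six wells for each condition, and divide the treated mean by the matched vehicle mean from the same plate. As an illustration, with a blank of 0.05 and a raw vehicle reading of 0.85, the treated wells should read about 0.45. The corrected values are then 0.80 and 0.40. Calculate this ratio separately for each of the three plates, and use those three values to report the mean and its variation.

After blank subtraction, the wells given 5 mM melatonin should show about half the absorbance of the vehicle wells, which is reported as approximately 50% viability.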